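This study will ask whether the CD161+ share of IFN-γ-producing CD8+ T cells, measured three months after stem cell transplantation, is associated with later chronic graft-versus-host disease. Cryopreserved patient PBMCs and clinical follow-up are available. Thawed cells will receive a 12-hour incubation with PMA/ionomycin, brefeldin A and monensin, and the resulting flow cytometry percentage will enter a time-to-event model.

The predictor will be derived from CD161 stained after permeabilization. Surface staining would understate it, because this stimulus causes marked surface loss, attributed to internalization. If that loss differs among patients, the model could mistake a difference in activation for a difference in cell composition.

Following viability and CD3/CD8 staining, Foxp3 buffer treatment and Fc blocking, cells will receive clone DX12 together with anti-IFN-γ for 30 minutes at 4°C. Permeabilized fluorescence-minus-one controls will define positivity. The predictor is the CD161+ IFN-γ+ count divided by the total IFN-γ+ count within CD8+ T cells. Surface-only values will not be pooled with it.

Since complete recovery has not been shown, both orders will first be checked on stimulated and unstimulated aliquots from a few donors. We will proceed if unstimulated frequencies roughly agree and the later stain brings the stimulated-to-unstimulated CD161+ ratio closer to one. Any association will be reported for combined surface and intracellular CD161, without inferring expression before activation.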